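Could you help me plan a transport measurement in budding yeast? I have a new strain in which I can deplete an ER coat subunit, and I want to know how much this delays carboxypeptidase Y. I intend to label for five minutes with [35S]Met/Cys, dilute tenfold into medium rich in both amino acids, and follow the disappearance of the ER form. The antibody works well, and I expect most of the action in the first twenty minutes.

First establish that dilution really ends labeling. In some procyclic trypanosome lines, incorporation continues for up to half an hour, replenishing the precursor and making transport look slow. That evidence is limited and may not apply to yeast, but such a delay would cover your whole window.

Pilot depleted and control cultures with and without cycloheximide, trying 10–100 µg/mL final. Put it in the prewarmed chase medium, add nine volumes, and immediately chill the zero sample. Sample again at 5, 10, 20 and 30 minutes. Immunoprecipitate cells and medium, and sum every form of the enzyme.

If the drug-free total stays flat, dilution suffices. If it climbs, use the lowest dose that stops the rise in both cultures. If it falls, check recovery and degradation, allowing for any label removed during processing.

Fit the remaining ER fraction from three biological replicates to F(t) = exp(−kt), and report ln(2)/k with a confidence interval. Because blocking translation can affect trafficking, also compare later decay with and without the drug.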